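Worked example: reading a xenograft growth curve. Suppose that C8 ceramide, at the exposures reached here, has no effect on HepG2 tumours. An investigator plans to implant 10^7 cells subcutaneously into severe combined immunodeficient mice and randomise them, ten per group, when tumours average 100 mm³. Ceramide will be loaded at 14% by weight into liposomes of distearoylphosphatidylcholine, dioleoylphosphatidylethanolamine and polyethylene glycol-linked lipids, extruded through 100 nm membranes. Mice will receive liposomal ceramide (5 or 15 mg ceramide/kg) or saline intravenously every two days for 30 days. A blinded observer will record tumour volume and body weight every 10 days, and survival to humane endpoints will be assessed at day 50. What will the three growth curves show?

The control is saline, so the treated mice differ from the controls in receiving carrier lipid as well as ceramide. At 14% loading, each milligram of ceramide comes with about 6 mg of other lipid. The two groups therefore receive roughly 30 and 90 mg/kg of carrier per injection, or about 0.6 and 1.8 mg for a 20 g mouse, some 15 times over. If that lipid slowed tumour growth, it would produce a dose-dependent effect that looked like the action of ceramide.

For this to happen, the carrier would need antitumour activity of its own, or enough toxicity to make the mice lose condition. Neither is likely. Distearoylphosphatidylcholine, dioleoylphosphatidylethanolamine and PEG-linked lipids are ordinary, well-tolerated liposome components, and these doses are within the range commonly given to mice. The mixture contains no cationic lipid, which would be a more plausible source of inflammation and toxicity. The particles are cleared mainly by macrophages in the liver and spleen, and their phospholipids are metabolised normally. The small share that reaches the tumour should have no appreciable effect on an established HepG2 mass.

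With the ceramide inactive, the three growth curves will therefore rise together. All start near 100 mm³ and should increase several-fold or more by day 30, with overlapping error bars at days 10, 20 and 30. Individual tumours will diverge as they enlarge, so the means of ten mice will not coincide exactly, but any gaps should be consistent with chance, with no reproducible ordering by dose. Randomisation and blinded measurement guard against a systematic difference arising from allocation or calliper readings.

Body weights should also be similar, and mice should reach humane endpoints at comparable rates through day 50. The correct reading is that liposomal C8 ceramide at 5 or 15 mg/kg on this schedule did not detectably slow tumour growth or extend survival.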